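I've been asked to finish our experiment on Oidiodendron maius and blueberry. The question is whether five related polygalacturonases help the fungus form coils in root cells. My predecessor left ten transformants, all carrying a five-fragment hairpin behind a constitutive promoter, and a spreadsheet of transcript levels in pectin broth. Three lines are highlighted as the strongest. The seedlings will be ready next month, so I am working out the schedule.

Each number in that spreadsheet arises from a balance between how fast a transcript is made and how fast it is destroyed. The promoter keeps the hairpin coming, but the targets still respond to their surroundings, and possibly to each other's loss. In roots, a gene that looked silenced in broth could end up above wild type. The evidence is slim and comes from pathogens, so only my own root samples can settle it here. All ten lines remain candidates.

First, I'll follow wild type through colonization of these seedlings and choose early and established harvests that catch all five genes' induction.

Next comes the step that matters most. I'll inoculate seedlings with every candidate, wild type and an empty-vector strain, with at least three biological replicates per harvest, and extract RNA from colonized roots. Free-living cultures will serve only for comparison and for spotting poor growth.

I'll run separate assays for the five targets and any untargeted paralogs. Primers must sit outside the cloned fragments so that I don't measure the hairpin itself.

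My references must be stable and must not amplify blueberry. Target Cq minus mean reference Cq gives ΔCq. From that I subtract the ΔCq of wild type in roots at the same harvest to get ΔΔCq. If efficiencies are close to 100%, 2^(−ΔΔCq) gives expression relative to wild type.

Then I'll rank on root values, keeping five separate columns, since an average could bury one overexpressed gene. I'll weigh abundance too, because a sharply induced transcript may still be scarce. There may be no good line. If the same genes escape throughout, I'll rebuild the construct or claim only those it silences.

When I score coils, I'll repeat the qPCR and, if feasible, measure total polygalacturonase activity, which can fall much less than the transcripts. Independent lines must agree before I believe a defect. Normal coils alongside an escaped gene would leave the family's role unresolved.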